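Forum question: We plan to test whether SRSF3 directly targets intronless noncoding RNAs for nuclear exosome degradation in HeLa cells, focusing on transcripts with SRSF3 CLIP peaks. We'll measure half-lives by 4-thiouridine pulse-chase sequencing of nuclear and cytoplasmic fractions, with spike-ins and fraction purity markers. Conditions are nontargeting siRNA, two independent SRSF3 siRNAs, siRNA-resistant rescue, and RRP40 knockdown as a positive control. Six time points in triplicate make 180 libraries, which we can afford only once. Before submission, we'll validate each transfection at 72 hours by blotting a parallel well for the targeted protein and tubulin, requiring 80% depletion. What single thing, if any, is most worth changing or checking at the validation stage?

I need a longer half-life after knockdown to mean that the RNA has lost SRSF3 as its link to the exosome. Two siRNAs and rescue deal with off-target effects, and a parallel well is a reasonable proxy for depletion. Once labelled, an RNA can leave the nuclear pool by export as well as decay, and SRSF3 is an export adaptor. With both fractions, spike-ins and purity markers, though, I can largely separate relocation from destruction.

What else has changed in those cells by 72 hours? SRSF3 controls the splicing and export of many mRNAs, and three days is enough for their protein products to fall. If one encodes an exosome subunit or adaptor, nuclear decay could slow generally. My candidates would then be stabilized by both siRNAs, restored by rescue and mimicked by RRP40 knockdown, exactly as direct targeting predicts. CLIP peaks would not settle it, because binding need not cause decay, and blots for SRSF3 and tubulin would pass.

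I don't know that SRSF3 loss depletes this machinery in HeLa cells, but nothing in the validation excludes it. Exosome substrates without CLIP peaks could reveal it in the sequencing, although only after all 180 libraries were paid for. The lysates and RRP40 antibody are already available, so looking beforehand is cheap. RRP40 alone would be too narrow, since the core can persist while a nuclease or adaptor is lost.

The one change I would make is to probe the SRSF3 knockdown and rescue lysates for the nuclear decay machinery too: RRP40, DIS3, EXOSC10, MTR4, ZCCHC8 and ZFC3H1. If levels match the nontargeting control, I would submit as planned. If they fall, I would hold the libraries and find a shorter depletion that spares them, because the only affordable run would otherwise be at serious risk of confounding direct targeting with a weakened exosome.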